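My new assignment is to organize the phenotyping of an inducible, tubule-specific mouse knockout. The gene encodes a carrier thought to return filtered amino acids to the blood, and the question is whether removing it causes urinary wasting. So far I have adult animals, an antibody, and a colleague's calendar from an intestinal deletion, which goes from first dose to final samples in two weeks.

Can I reuse that calendar? Gut epithelium replaces itself within days and discards old protein along with the cells. Tubular cells stay put, so a durable carrier could linger for weeks after transcription stops. I should budget about five weeks, with ten days of induction at the start and a booster on days 28–30.

The antibody will therefore matter more than any qPCR. Most reabsorption happens in cortex, which may be slowest to empty, so I need separate membrane blots for cortex and medulla. I'll take depletion as one minus knockout over control, after normalizing, and look for roughly 90% in cortex. Since five weeks is only a starting estimate drawn from one protein, I'll sample a pilot at two, four and five weeks and recheck the final cohort.

Even thorough depletion might barely show on chow if other carriers have room to compensate. For the last week, I'll feed each genotype either 18% or 40% casein at equal calories, matching induction age, and then compare complete urinary profiles.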